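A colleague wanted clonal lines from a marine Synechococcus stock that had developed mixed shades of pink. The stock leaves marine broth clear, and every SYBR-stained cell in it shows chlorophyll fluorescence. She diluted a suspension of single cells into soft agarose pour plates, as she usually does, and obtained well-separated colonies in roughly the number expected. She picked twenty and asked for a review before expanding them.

Colonies like these form when cells trapped in agarose divide in place, each building a patch of its own descendants. When the inoculum also carries heterotrophic bacteria, even a well-separated colony may be contaminated, probably because those bacteria swim through the gel. Removing them can also deprive the cyanobacteria of support they need. That combination is the reason for drying dilute drops onto a 0.2 µm membrane over agar containing live helpers.

Her starting stock, however, shows no heterotrophs by either broth or staining. There is nothing to swim into the colonies, and her recovery shows that this strain grows unaided in these plates. A membrane and a helper would add work and bring a foreign organism near a clean culture.

Her pour plates were the right choice, and she should expand the twenty picks. Dispersed cells, distinct colonies and a yield near the input together support treating them as clones. She should record each line's color and repeat the routine purity checks after scale-up, to catch anything introduced during handling.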